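Calibrated filaments are supposed to find the lightest touch that makes a rat withdraw. Use the range designed for paws on the chin of a feeding rat, though, and often nothing happens, although a stiffer filament would produce a flinch.

Antibody stains for tumour cells in blood can also fall short. A cocktail that lights up cells with abundant cytokeratin misses most of those with little. Both methods, established on easy targets, record harder ones as absent.

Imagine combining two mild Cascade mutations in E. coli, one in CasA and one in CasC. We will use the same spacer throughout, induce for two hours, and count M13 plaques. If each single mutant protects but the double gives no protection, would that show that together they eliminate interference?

We are carrying a test from stronger cases to a weaker one, where a gradual decline can cross the detection limit. The double mutant may be our unresponsive chin or unstained cell, and we might mistake reduced function for total failure.

Plaquing can hide residual interference completely. Limited evidence favours transformation for finding it, even though the parent's effect there is much smaller. So, instead of pressing harder, change the measurement. Give pre-induced competent cells about 10 ng of target, escape-mutant or empty plasmid, using three independent batches with parent and no-spacer controls. Call the double inactive only if its baseline-corrected confidence interval includes no effect and excludes a modest one, provisionally threefold.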